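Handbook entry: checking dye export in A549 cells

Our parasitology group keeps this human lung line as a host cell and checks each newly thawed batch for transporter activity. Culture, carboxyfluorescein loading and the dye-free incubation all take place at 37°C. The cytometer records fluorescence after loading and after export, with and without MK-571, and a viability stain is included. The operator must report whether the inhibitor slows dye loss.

Keep the usual temperature and compare inhibitor with vehicle directly.

1. Use the existing readings. Growth temperature can hide inhibition in Trypanosoma cruzi epimastigotes at 27°C, probably through slow export, but these cells are already assayed at 37°C and need no second temperature.
2. Exclude dead cells, because damaged membranes leak dye.
3. Divide each sample's median fluorescence after loading by its median after export, which allows for unequal starting brightness.
4. Report inhibitor-sensitive export if MK-571 reproducibly lowers that ratio, since a lower value means less dye was lost.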